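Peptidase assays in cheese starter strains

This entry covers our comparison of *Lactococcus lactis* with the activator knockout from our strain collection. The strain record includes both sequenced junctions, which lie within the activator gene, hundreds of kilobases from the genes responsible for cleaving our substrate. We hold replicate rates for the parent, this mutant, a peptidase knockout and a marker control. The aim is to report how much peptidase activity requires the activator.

1. Use the existing mutant. Deletions confound this assay when they extend into the target gene or its control region, but these junctions are far from both.
2. Normalize rates to total protein, so that extract strength does not affect the comparison.
3. Compare the marker control with the parent, because the cassette could affect activity.
4. Calculate (parent − activator knockout) / (parent − peptidase knockout), which removes background shared equally by the strains.
5. Report this as the dependent fraction, since the activator deletion leaves the peptidase locus intact.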